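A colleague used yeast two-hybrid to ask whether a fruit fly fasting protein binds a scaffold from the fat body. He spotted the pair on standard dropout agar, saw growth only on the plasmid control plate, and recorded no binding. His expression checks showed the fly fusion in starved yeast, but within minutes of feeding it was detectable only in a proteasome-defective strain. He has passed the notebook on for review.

Colonies form in this assay only if both fusions persist and keep a reporter switched on through many divisions. Feeding sends this prey to the proteasome, so nutrient agar could give a blank spot whether or not it binds. Inhibiting an upstream growth kinase is a poor fix, because the readout itself needs growth.

He should repeat the spotting with the proteasome inhibited. To each liter of agar at about 55°C, he should add 5 mL of 15 mM MG-132 in DMSO and 0.3 mL of 10% SDS, without which yeast takes up little drug. Comparison plates get DMSO and SDS alone. After three days at 30°C, the pair scores positive if it beats a negative control under selection while matching it on nonselective agar.

Support for this recipe is limited to a single pair, and it may need adjusting for a fly protein. Another blank counts only if a blot shows that the drug raised the prey's level. A positive needs an independent binding test, since MG-132 stabilizes many proteins.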